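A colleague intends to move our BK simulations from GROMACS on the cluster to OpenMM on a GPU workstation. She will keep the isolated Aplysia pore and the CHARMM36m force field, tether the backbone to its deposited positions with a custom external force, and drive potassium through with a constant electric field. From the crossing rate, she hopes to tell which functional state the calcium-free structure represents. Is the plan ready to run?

The tether needs to come off before she measures anything. A custom force that pins the inner helices is a backbone restraint in any program, and it makes this calcium-free pore conduct as though open. Untethered, the pore tightens slightly, sheds most of its cavity water and loses around nine tenths of its current. That describes the model, without establishing how the living channel shuts.

She should set the tether's force constant to zero after 50 ns and leave the field off for another 200 ns. A displacement near 0.2 nm RMSD is acceptable. Production can then consist of ten untethered replicas, each lasting 0.5 µs or more, at 300 mV with 1 M potassium. She should log cavity water along with crossings. At every stage, dummy atoms that weakly repel only lipid tail carbons should keep the cavity clear of lipids.

The plan also lacks an open structure, which continues to conduct under this treatment. She should add one, run it on the same schedule, and base her conclusion on the two untethered pores.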